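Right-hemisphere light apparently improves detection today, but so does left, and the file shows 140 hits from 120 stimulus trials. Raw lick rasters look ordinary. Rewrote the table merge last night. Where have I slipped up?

Your new merge is probably duplicating or mismatching rows, since 120 stimulus trials cannot produce 140 hits. That could also create the improvement on both sides.

1. Compare row counts and unique trial IDs before and after merging. Extra rows suggest an incomplete key or one row per lick. Reduce to one outcome per trial, then join on animal, session and trial.
2. If the counts match, check whether catch-trial licks became hits, and whether trial numbers are offset between tables.
3. Run today's data through the old code, and hand-score a dozen trials against the rasters.

In pandas, validate="one_to_one" will catch duplicate keys. Also assert that hits plus misses equals stimulus trials. If the improvement survives, check false alarms on light-only trials, because the light may be prompting licks.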